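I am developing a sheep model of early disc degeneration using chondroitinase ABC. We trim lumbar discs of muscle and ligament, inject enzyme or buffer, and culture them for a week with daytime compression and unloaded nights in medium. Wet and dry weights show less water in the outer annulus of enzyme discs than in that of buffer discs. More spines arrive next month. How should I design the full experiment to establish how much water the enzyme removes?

Most people would add replicates and subtract the buffer mean from the enzyme mean. That measures the gap more precisely without showing which group moved. Trimmed outer annulus can take up medium, so your enzyme discs could be near native hydration beside swollen controls. You need fresh discs from the same sheep.

The evidence is thin, concerns papain in cattle discs, and is mixed across laboratories. Run a fresh-versus-buffer pilot to check for swelling and choose your sample size, then proceed as follows.

1. Randomize each sheep's discs to day 0, buffer and enzyme. Sample day 0 discs on dissection day, and standardize washing because it can add water. Decide now what margin will count as matching fresh tissue.
2. Harvest both cultured groups at the same point in the loading cycle.
3. Cut about 50 mg each of outer annulus, inner annulus and nucleus. Keep them separate, since pooling could hide swelling at the edge.
4. Weigh immediately, lyophilize to constant mass, and calculate water (%) = 100 × (wet − dry)/wet.
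5. For each region, estimate buffer minus day 0, enzyme minus day 0, and enzyme minus buffer. Account for sheep and adjust the confidence intervals for multiple comparisons.
6. Confirm digestion by assaying glycosaminoglycan in the dried tissue and medium, because water content can barely move despite heavy matrix loss.

Enzyme tissue below day 0 supports dehydration. If buffer tissue is above day 0 and the enzyme-minus-day-0 interval lies within your margin, report that enzyme discs lacked the culture-associated swelling, which does not demonstrate protection. If buffer tissue rose and enzyme tissue fell, report both contributions.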